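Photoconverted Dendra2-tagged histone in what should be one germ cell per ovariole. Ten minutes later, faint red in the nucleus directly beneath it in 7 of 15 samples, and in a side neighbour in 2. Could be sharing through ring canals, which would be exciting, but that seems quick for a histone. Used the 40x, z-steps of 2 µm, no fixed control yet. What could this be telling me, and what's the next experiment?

My best bet is that you converted the lower nucleus directly. The 405 nm beam converts throughout a cone above and below the focus, even at low power, and seven neighbours beneath versus two beside fits that geometry. Ring canals shouldn't favour the optical axis, and most histone is bound to chromatin and exchanges slowly.

The possibilities, in order, are these:

- Conversion outside the focal plane would be present immediately and grow with dose. Reduce the dose, draw a smaller region within the nucleus, and choose cells with nothing directly beneath.
- Blur from the bright nucleus could look like a second one, especially with 2 µm steps. Reimage at 0.5 µm and 1 Airy unit with your highest-NA objective. Real label follows the neighbour's own chromatin pattern, whereas blur fades steadily away from the target.
- The side neighbours could reflect scatter or movement during conversion, so use shorter pulses and a steadier mount.
- Real sharing of the small soluble pool would build up over time, and only in cells of the same cyst.

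Next, convert live and lightly fixed ovarioles with identical settings, about 15 of each. Take fine stacks before, immediately after, and at 10, 30 and 60 minutes. Scan red separately from green to exclude bleed-through, and keep 488 nm exposure low because it also converts Dendra2. Measure the background-subtracted ratio of neighbour to target.

If fixed samples show the same pattern, optics are enough to explain it. If the ratio rises only in live tissue, particularly in side neighbours, sharing becomes worth pursuing. Then add a ring canal marker and compare connected sisters with equally close unconnected cells. Somatic follicle cells make a handy internal control, since they share no canals with the germline. Your existing stacks may help too, because red in a follicle cell above the target would point straight to the beam.

If you can't get clean single nuclei, try primed conversion, which needs blue and red light together and so concentrates at the focus, even on an unmodified confocal. Scan inside the nucleus at top speed with 473 nm (2 to 4 µW at the sample) and 635 nm (1 to 2 mW) simultaneously for several seconds to a minute. Use an objective of about NA 1.3 and cells within 50 µm of the coverslip, since lower NA and depth widen the zone. Expect it to span roughly 4 to 8 µm axially, which could still catch a close neighbour, so check side views immediately.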